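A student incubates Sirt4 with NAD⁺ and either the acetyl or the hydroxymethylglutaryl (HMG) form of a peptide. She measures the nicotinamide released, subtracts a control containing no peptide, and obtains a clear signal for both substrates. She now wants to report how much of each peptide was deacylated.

1. Does nicotinamide equal product?

It roughly does for acetyl. HMG peptide is a good substrate but also provokes NAD⁺ hydrolysis without deacylation, so equating them exaggerates product about 2.5-fold.

2. Why doesn't her control fix this?

The additional hydrolysis occurs only when the peptide is present.

3. What should she calculate?

She should use product = f × net nicotinamide, provisionally taking f as 0.4 for HMG. Because that value is uncertain, she should measure each product by LC-MS against standards and divide by the net nicotinamide from the same reaction to obtain her own f.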